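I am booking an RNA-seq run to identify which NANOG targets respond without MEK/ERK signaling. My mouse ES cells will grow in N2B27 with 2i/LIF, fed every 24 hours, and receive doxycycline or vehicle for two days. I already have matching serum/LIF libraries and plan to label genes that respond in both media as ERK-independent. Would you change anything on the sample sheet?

Add induced and uninduced samples in serum/LIF with 1 µM PD0325901 as the only inhibitor. This holds ERK phosphorylation down, whereas CHIR99021 in 2i permits its return roughly 8 hours after a medium change. Your current design could mislabel ERK-dependent responses, including repression of endogenous Nanog.

Allow two passages for adaptation, collect three biological replicates, and verify transgene induction. Estimate induced/uninduced ratios within each medium. The rebound may not occur in every lab, so blot phosphorylated and total ERK in sister wells across both days. Label a gene independent only if it responds while suppression holds throughout.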